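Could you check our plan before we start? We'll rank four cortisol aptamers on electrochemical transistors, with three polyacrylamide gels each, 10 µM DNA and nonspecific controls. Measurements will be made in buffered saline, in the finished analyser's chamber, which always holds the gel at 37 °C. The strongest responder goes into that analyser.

Cortisol's lack of charge needn't worry you, since gels at your loading can respond to it, evidently through capacitance.

What catches my eye is that different candidates share one setting. That can shortchange any that work best elsewhere, much as the rule for picking time points decides whether recorded or simulated neurons show the clearer pattern. An aptamer's signal can vanish or reverse with temperature while binding persists, probably because its refolding changes.

To mislead you, though, the test temperature would have to differ from the temperature of use, and your chamber fixes both. A candidate that is silent there is no good to you.

So go ahead at 37 °C alone. Let the blanks settle, add ascending cortisol concentrations for 15 minutes each, and subtract the blank amplitude. Take the largest response above the controls, with whichever sign it has.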